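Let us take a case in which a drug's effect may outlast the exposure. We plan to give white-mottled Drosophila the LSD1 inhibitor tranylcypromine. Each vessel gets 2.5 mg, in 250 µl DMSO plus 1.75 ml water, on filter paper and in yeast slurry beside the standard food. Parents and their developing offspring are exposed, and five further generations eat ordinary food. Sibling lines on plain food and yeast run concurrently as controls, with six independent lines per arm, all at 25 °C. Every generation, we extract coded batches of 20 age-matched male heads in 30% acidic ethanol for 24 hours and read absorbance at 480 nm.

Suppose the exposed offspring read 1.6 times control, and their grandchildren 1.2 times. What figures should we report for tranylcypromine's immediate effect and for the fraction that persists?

Let's follow the pigment from its source. In the developing eye, the white gene is either active or silenced by nearby heterochromatin, and active cells import pigment precursors. Anything that shifts this silencing changes our number. What reaches the larva? We supply tranylcypromine at 1.25 mg/ml, but also 250 µl of DMSO in 2 ml, which is 12.5%. Our controls get neither.

Could the solvent matter enough? Some stays on the paper, some diffuses into the food, and larvae can feed elsewhere, but yeast attracts them strongly. Even a tenfold dilution leaves over 1%, roughly where dietary DMSO begins to harm development. DMSO can alter chromatin and gene expression, and variegation is sensitive to developmental rate and stress. It could plausibly supply much of a 60% rise, or mask a larger one. If it kills some larvae, we also leave part of the population behind, and selection among survivors could carry into later generations. The grandchildren were never exposed, even as germ cells, but they descend from flies given both compounds.

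Next the pigment goes from heads into acidic ethanol and then into the cuvette. Some remains in the tissue and some may degrade, but equal proportional losses cancel between matched batches. We can trust the ratio as a pigment measurement. However, all six treated lines share the solvent exposure, so their agreement cannot identify its cause.

We can therefore report a 60% immediate increase and a 20% increase in grandchildren, with 0.2/0.6, or one third, of the excess persisting, only for tranylcypromine plus DMSO. Neither figure can be assigned to the drug. We need concurrent lines given 12.5% DMSO identically and followed through every generation, or a water-soluble tranylcypromine salt given without DMSO. We then divide the grandchildren's proportional excess over their matched vehicle controls by that of the exposed offspring.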